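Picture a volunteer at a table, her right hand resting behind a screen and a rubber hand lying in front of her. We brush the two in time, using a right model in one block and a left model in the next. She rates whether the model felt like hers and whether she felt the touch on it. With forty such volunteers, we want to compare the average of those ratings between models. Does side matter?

These ratings arise as the brain merges the brushing she sees with the brushing she feels. If her real hand were visible, she could feel touch on both hands even with a wrong-sided model, and averaging could mask a fall in ownership. But hers is behind a screen. This is the classic illusion, where touch is felt mainly on the model, and our score contains no duplicated-touch rating. So proceed as usual. Average the two ratings for each person and model, subtract left from right, and run a paired t-test.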